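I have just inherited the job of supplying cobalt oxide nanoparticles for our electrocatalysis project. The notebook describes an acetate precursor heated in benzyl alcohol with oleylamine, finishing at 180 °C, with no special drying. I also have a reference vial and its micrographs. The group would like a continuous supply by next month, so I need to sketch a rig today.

My first thought is to pump the mixture straight through a hot coil, but I would probably end up with a plug of oxide. I could break it into droplets with water. That would boil, which tempts me to pressurize the line. I should resist, because steam is apparently what shoves the droplets along and keeps the bore clear. My solvent will stay liquid, so the chemistry can carry on inside them.

I'll start with 1.5 mL/min of water meeting 2 mL/min of precursor at a tee outside the baths. Each temperature stage gets 3 m of 1 mm bore fluoropolymer tube, as does cooling. The end stays open, tied into a vented receiver behind the hood shield.

I can't trust volume divided by flow once there is vapor, so I'll measure transit with dye and lengthen the coils if yield is poor.

I am borrowing this from ceria, and cobalt may behave differently. I'll weigh successive timed fractions to check steadiness, then compare diffraction and micrographs with the reference vial, watching for larger crystals.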